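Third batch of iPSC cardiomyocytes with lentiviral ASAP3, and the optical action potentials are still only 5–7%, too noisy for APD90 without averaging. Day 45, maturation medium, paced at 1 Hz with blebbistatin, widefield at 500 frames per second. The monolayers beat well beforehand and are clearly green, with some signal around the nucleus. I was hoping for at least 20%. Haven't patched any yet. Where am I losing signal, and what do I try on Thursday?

My best bet is that background fluorescence is diluting the response. Widefield collects light from the perinuclear ASAP3, which doesn't see the action potential, as well as from the medium and blebbistatin, which fluoresces under blue light.

On Thursday, image in Tyrode's at 35 to 37°C, comparing no blocker with para-aminoblebbistatin if you have it. Scratch a cell-free strip for background subtraction, then compare cell borders with the whole field in wells where motion is blocked. A much larger response at the borders implicates intracellular sensor. Use a membrane mask now, and try less virus next batch.

The other candidate is a depolarized diastolic potential, which shrinks the action potential even in cells that beat well. Confirm that they follow every stimulus, and if the borders also respond poorly, patch a few. A good optical response from −80 to +30 mV points to small action potentials, while a poor one points to background or trafficking. For depolarized cells, modest Kir2.1 expression can help, but overexpressing it can shrink ASAP3's own response, so repeat that voltage step if you add it.

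You can also bin to 100 to 125 frames per second, which is adequate for APD90 and roughly halves the noise. Averaging ten paced beats is legitimate unless you need beat-to-beat variability, and 20% is optimistic for a whole field. If single beats remain too noisy, use FluoVolt on untransduced sister wells.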